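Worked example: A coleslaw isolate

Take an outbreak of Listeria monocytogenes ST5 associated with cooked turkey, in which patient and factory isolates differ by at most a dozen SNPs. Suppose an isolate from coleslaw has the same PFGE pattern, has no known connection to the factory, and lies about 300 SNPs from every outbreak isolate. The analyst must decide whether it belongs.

The usual approach compares genetic distances, and its flaw appears when they are small. An unlinked PFGE match a few SNPs away can be closer to outbreak isolates than some are to each other, so membership then requires a phylogeny and exposure evidence.

Here, however, the candidate is about 300 SNPs from a group spanning only twelve. There is no overlap to resolve, and in ST5 a gap of hundreds of SNPs separates an isolate by distance alone. Exclude the coleslaw isolate from the turkey outbreak.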